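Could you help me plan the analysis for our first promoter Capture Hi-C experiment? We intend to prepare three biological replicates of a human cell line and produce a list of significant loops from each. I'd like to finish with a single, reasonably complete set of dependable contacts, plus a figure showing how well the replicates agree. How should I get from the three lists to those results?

Capture Hi-C libraries are made by cutting crosslinked chromatin, ligating ends that lie close together and enriching for products that contain your baits. Sequencing samples those products sparsely, which probably contributes to a familiar pattern: a peak in one replicate often turns up a few fragments away in another. Simply intersecting your lists would drop those calls and make the experiment look less reproducible than it is.

1. **Call each replicate consistently, ideally with two callers.** Between two replicates, expect exact agreement below a tenth for ChiCMaxima, near a fifth for CHiCAGO and around half for GOTHiC. Don't choose on that basis, since GOTHiC can agree best while overlapping active chromatin least.
2. **Measure the offsets.** For each pair of replicates, record how far every call lies from the nearest call sharing its bait.
3. **Score agreement three ways.** Use identical fragment IDs, a 2.5 kb allowance and a 20 kb allowance. IDs matter because zero distance in ChiCMaxima includes adjacent fragments.
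4. **Estimate chance matching.** Findings are not uniform across labs, so you need your own control. Randomise one replicate's call positions while preserving each bait's call count and the distribution of distances from baits. Among calls with no exact partner, compare the proportion rescued in real and randomised data.
5. **Draw the figure.** Show exact and tolerant agreement beside the control. Expect the gap to close only partly, with half or more of ChiCMaxima calls possibly still unpaired.
6. **Build the final set.** If real and randomised rescue are similar, use the exact intersection. If real rescue is much greater, start at 20 kb, which is too coarse to separate closely spaced enhancers, and reduce the allowance as far as you can while keeping most of the gain. Retain the contacts supported within that distance in all three replicates.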